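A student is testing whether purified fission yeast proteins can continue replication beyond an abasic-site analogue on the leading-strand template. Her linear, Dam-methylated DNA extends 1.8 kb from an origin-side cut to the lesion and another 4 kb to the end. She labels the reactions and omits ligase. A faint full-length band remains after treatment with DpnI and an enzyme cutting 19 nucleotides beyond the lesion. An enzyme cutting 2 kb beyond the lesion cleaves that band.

**Has she demonstrated re-priming?**

She has not. A re-primed daughter would behave this way, but lagging-strand daughters can also escape such a nearby cut, and they too are double-stranded 2 kb downstream. Her two digests cannot separate these explanations.

**How should she change the experiment?**

She should add sites for two other duplex-specific enzymes at around 50 and 85 nucleotides. Restart gaps can be long enough to protect all three, while contaminants seldom escape the outer cuts. She then electroelutes origin-trimmed, full-length DNA and compares DpnI digests containing just the closest enzyme, the closest pair, and the whole set. Each goes through a native gel followed by a denaturing dimension.

**Which result should she accept?**

She needs a 1.8 kb strand together with one of 4 kb minus the gap, both dependent on the lesion and on origin firing. The right digest is the shortest-reaching one that retains these and loses the few-hundred-nucleotide Okazaki fragments. The suggested positions have only qualitative support from one system, so her own comparison must decide. Gaps ending before the outermost site used go uncounted.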